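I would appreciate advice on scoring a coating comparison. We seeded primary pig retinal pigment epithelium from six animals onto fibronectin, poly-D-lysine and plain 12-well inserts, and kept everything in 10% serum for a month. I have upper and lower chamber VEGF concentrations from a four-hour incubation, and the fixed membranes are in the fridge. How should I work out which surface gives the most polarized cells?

Your answer should come from those fixed membranes. Section them transversely, label the basolateral marker BEST1, and outline the signal on each side of the monolayer. Compute (basolateral summed intensity/area) ÷ (apical summed intensity/area). Correctly polarized cells exceed one. Order the surfaces by their average across animals, naming a winner only if its lead exceeds the variation between animals. Report VEGF as secondary. With just four hours of accumulation, its basal:apical ratio may be near or below one on coatings despite correct polarity, which would flatter your plain inserts.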